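TPPO is meant to tell you how much sodium enters a cell through the channel TRPM5. In cultured stomach cells, though, a high dose lifts the sodium signal on its own, possibly via other channels, and masks TRPM5's role.

Gadolinium is meant to isolate a neuron's inward sodium leak. It seems to stop an opposing current as well, so the leak is underestimated. A blocker reports on every process that it reaches.

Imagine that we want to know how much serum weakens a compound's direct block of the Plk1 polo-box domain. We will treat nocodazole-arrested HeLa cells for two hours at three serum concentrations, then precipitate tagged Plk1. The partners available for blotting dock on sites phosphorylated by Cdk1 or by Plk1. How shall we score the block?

Our signal also has two inputs, and if the drug moves both, we will see only their combined effect. Docking is the intended target, and Cdk1, which Plk1 helps activate, is the bystander. This time the effects reinforce each other, so the compound could seem to block well in serum while competing poorly.

Cdk1-primed partners such as BubR1 can decline by a third to over half without displacement, even with nocodazole and okadaic acid, probably from reduced priming. Score phosphorylated, self-primed PBIP1 instead, normalised to bait and vehicle, and make sure that it persists in the input. Because findings conflict between labs, check both partners on a verified compound-resistant bait, where any loss must be indirect or off-target.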